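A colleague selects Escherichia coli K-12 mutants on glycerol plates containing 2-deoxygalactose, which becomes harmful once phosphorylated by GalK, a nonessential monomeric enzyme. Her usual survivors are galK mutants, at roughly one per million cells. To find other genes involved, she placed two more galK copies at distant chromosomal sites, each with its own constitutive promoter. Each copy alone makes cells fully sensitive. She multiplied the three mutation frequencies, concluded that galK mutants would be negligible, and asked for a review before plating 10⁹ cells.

Her reasoning is sound, and she should go ahead. Extra copies can fail to suppress resistance when a drug activates an oligomeric protein. Defective subunits from one mutant copy can then trap normal subunits in inactive complexes, especially if that copy supplies most of the protein during exposure. GalK, however, works as a monomer. A damaged molecule has no partner subunits to trap, and any remaining copy is enough to keep her cells sensitive.

The ordinary procedure applies.

1. Estimate the background by multiplication. If each copy fails independently at about 10⁻⁶, all three fail at about 10⁻¹⁸. Among 10⁹ cells, that predicts 10⁻⁹ colonies. Recombination between copies can raise this figure, so read it as "negligible" and do not quote it as a precise frequency.
2. Grow several independent cultures from single colonies, so that one early mutant cannot dominate the collection.
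3. Wash the cells and spread the planned total across selective plates. Plate about 10⁸ parental cells as a control, which should give around 100 colonies. Plate dilutions of both strains without the sugar analog for viable counts.
4. Divide resistant colonies by viable cells plated. The engineered strain's frequency should now reflect other routes to resistance, such as reduced uptake, which the multiplication does not predict.
5. Restreak survivors on selective medium and confirm their resistance against the starting strain.
6. Sequence the genomes of confirmed isolates and the starting strain, checking the galK loci along the way. Give priority to genes hit in separate cultures.
7. Rebuild each candidate mutation in the starting strain to establish that it causes resistance.

She has no need to mix purified mutant and normal enzymes or to match the output of the three promoters. Showing that each copy works alone under selection was the appropriate control.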